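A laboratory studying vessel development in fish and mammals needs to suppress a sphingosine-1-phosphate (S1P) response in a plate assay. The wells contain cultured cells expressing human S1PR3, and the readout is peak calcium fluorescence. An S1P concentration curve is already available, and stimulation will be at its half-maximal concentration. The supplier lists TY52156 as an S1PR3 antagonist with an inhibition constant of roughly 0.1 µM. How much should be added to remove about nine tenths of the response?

The fluorescence arises when S1P occupies the receptor and triggers calcium release. A competitive antagonist reduces that occupancy according to its concentration and affinity, so a dose can be derived if the listed affinity applies and the drug reaches the receptor.

Neither condition can be assumed for zebrafish embryos treated through their water. There TY52156 appears selective for S1pr1 at 100 µM, and targets should be assigned by rescue of receptor overexpression. Receptor divergence and poor uptake are possible, untested explanations. These wells, however, contain the human receptor directly exposed to medium, so the ordinary calculation applies.

1. Describe the uninhibited response. For agonist concentration A and a curve with a slope near one, the fraction of maximum is A / (A + EC50). At A = EC50, this equals 1/2.
2. Add competition. An antagonist at concentration B, with inhibition constant Ki, multiplies the apparent EC50 by 1 + B/Ki. At the chosen agonist dose, the response becomes 1 / (2 + B/Ki).
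3. Divide by the uninhibited response. The fraction remaining is 2 / (2 + B/Ki).
4. Set that fraction to 0.1. Solving gives B = 18 × Ki, or about 2 µM.
5. Bracket the estimate, because a brief calcium peak does not reflect full equilibrium. Preincubate replicate wells for 30 minutes with vehicle or 0.2, 0.6, 2 or 6 µM TY52156, holding solvent constant.
6. Add S1P, subtract baseline fluorescence, and normalize to the vehicle wells. Include drug-only wells and an unrelated calcium stimulus to detect general interference.
7. Repeat on independent plates, and adopt the lowest concentration that gives the required inhibition while sparing the unrelated response.

The laboratory can therefore choose TY52156 from its mammalian label and begin near 2 µM.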